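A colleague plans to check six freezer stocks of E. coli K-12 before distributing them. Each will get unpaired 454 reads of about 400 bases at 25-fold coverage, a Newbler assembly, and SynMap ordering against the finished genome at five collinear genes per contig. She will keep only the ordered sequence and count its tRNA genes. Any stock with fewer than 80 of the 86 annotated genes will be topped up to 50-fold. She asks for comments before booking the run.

This rule would send good samples back for sequencing. The pipeline yields around 46 tRNA genes at both of her depths. Roughly two thirds of the missing genes belong to tandem clusters and a quarter to rRNA operons, at contig breaks that in all likelihood reflect repeats too long for the reads.

She should save every contig and apply a single predictor, with fixed settings, to the reference, the complete contig set and the ordered sequence. Aligning each draft to the reference and listing the genes locus by locus will separate differences in prediction from losses in assembly or ordering. For depth, she should compare contig numbers, which flatten out by about 20-fold and are about double at 10-fold.

I would change my mind about a stock if an isolated gene, well away from any break, were absent from both the contigs and the raw reads. That would merit follow-up as a deletion.

I recommend approving the 25-fold run, starting from a target near 46, and cancelling the automatic top-up.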